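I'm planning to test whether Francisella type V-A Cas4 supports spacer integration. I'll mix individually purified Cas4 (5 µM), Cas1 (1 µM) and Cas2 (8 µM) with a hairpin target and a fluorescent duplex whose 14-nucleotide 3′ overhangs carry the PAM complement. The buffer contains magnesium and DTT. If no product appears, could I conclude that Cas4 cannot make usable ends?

No. You are starting two consecutive steps together, which assumes that the second enzyme lets the first work. A downstream protein can instead block its supplier, perhaps by binding it or covering the substrate, and the whole pathway then looks dead.

Here Cas4 supplies trimmed ends to Cas1. Expect an empty lane even with good proteins, so you could be dismissing a working nuclease.

Although Cas1 activates Cas4 in some type I systems, it shuts off this Cas4 when they are purified apart and mixed. Give the duplex about 5 µM Cas4 alone for 30 minutes at 18 °C, adjusting dose and time so that shortened DNA persists. Then add Cas1, Cas2 and target for 30 minutes at 30 °C. Before interpreting any blank, confirm that Cas1 and Cas2 integrate a pre-trimmed duplex.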